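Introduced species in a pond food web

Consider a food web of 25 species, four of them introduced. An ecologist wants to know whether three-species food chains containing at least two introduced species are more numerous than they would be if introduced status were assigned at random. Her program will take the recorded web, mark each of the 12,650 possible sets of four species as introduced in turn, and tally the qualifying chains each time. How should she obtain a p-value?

A hasty motif p-value conceals two things when it comes from edge switching: another run can give a very different value, and so can testing the pattern's share of connected subgraphs instead of its count.

Neither applies to this pond. Every possible assignment is evaluated on one fixed web, so there is no sampling variation, and the total of connected triplets never changes. Count and share rank the assignments identically.

The ecologist should run the program once, divide the number of assignments with at least the observed tally by 12,650, and report that exact p-value.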